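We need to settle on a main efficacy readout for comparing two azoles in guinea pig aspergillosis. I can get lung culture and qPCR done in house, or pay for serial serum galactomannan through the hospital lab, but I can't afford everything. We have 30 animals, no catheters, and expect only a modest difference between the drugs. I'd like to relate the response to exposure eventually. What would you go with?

I'd use lung qPCR at one fixed time, before you expect deaths. It usually tracks hyphal burden better than culture, and serial bleeding of uncatheterized guinea pigs is difficult. Galactomannan is the better buy only if the time course is your main question.

Homogenize whole weighed lungs because infection is patchy, bead-beat, include an extraction control, and report log conidial equivalents per lung. Culture the same homogenate if affordable, since qPCR also detects dead fungus.

Allocate 12 animals per drug and six controls, using submaximal doses so the drugs can separate. That detects about 1.2 standard deviations with 80% power, so a modest difference could be missed.

For exposure, freeze terminal plasma at recorded, staggered times after dosing, ideally with one earlier sample each. Bank serum for galactomannan too.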